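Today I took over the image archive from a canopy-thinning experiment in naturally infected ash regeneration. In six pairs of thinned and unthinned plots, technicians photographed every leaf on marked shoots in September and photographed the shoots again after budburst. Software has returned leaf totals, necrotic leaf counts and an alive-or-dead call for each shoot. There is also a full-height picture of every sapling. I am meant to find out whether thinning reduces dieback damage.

The natural first move is to average the software output by plot and compare treatments. Before doing that, I need to know what kinds of shoot were in front of the camera. Strong collar sprouts on badly diseased ash can have little necrosis and good survival, and accurate imaging will faithfully record them as healthy. If thinned plots contributed more of them, I could mistake a different mix of shoots for a benefit. A one-quarter share of surviving sprouts would cut apparent mortality by a quarter.

I will use the full-height pictures to assign shoot origin and crown condition, and mark every shoot with 21 or more leaves. That number comes from sparse observational evidence, and weak sprouts may behave differently, so I will inspect both outcomes against leaf total and origin inside each plot.

My main comparison will use ordinary shoots, in binomial models with treatment as a predictor and random effects for pair, plot and sapling. Vigorous shoots get their own summary. Then I will rerun with everything included. If thinning helps only in that run, I cannot claim that it protects branch shoots.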